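An experimental treatment may act on the light source in an assay, creating a response of its own. Aluminum fluoride, used to lock an ion pump in one shape, dims an attached dye, possibly by direct reaction. The pump then appears to have adopted a distinctive shape.

Similarly, blue light intended to switch on signalling temporarily weakens the cyan emission of a luminescent sensor, possibly through its excited substrate. The yellow-to-cyan ratio rises even without signalling. Both treatments disturb the reporter, and ratios cannot cancel unequal disturbances.

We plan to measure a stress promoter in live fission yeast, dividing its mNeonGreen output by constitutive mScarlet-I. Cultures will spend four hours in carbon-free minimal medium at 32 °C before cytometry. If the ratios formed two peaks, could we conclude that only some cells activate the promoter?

Starvation could also affect two emitters unequally, though by different chemistry. In budding yeast, glucose withdrawal strongly acidifies some cells, probably explaining why mNeonGreen dims while mScarlet-I stays bright despite similar quoted pKa values. If fission yeast behaves likewise, the lower peak could contain fully responsive cells. Test that suspicion before claiming two promoter states.

1. Starve constitutive controls for both colours. If green splits there, the sensor's split is inconclusive.
2. Put mScarlet-I behind the stress promoter and validate it with a known stimulus.
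3. Exclude doublets and dividing cells, and divide red height by forward-scatter height.
4. Confirm that constitutive red tracks scatter and gives one normalised peak, then interpret only differences that persist in the red sensor.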